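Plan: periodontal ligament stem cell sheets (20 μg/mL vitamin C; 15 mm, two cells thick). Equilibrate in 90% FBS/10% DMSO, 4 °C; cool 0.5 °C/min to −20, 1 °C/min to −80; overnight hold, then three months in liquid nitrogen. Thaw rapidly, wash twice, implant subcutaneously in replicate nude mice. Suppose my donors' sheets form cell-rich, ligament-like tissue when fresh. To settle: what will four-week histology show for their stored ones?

The sheets are being frozen intact, so DMSO has to reach cells embedded in their own collagen matrix. In bulky tissue, poor penetration and uneven cooling can leave a dead core, which would give a cell-poor graft. Here, though, the 15 mm is width, and the distance that matters is two cells, roughly a few tens of micrometres. DMSO should cross that in seconds and equilibrate with the cells within minutes, even at 4 °C. Temperature differences across that thickness will be negligible, so the cells should freeze much as they would in suspension.

Slow cooling lets water leave the cells before it can freeze inside them, and rapid thawing limits recrystallisation. Three months in liquid nitrogen adds essentially no damage. Some cells will die during freezing and thawing, but most should survive, still attached to their matrix and able to proliferate.

At four weeks, I expect the stored sheets to have formed cell-rich, ligament-like tissue closely resembling the fresh grafts. H&E should show plentiful spindle-shaped, fibroblast-like cells in fibrous connective tissue, with small host vessels growing in and no substantial necrotic or acellular zones. Masson's trichrome should show abundant collagen bundles, similar in amount and arrangement to those from fresh sheets. Any modest early cell loss is unlikely to stand out by then against ordinary variation between donors and mice. The protocol can go ahead as written, comparing stored and fresh grafts within each donor.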